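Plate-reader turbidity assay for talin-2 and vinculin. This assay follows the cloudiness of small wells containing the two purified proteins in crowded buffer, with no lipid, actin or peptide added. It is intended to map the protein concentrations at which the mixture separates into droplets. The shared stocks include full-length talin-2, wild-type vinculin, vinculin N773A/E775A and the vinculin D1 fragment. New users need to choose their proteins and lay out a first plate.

Prepare full-length human vinculin N773A/E775A/K944Q/R945Q/K1061Q for this assay, because none of the stocked vinculins is expected to condense closed talin-2.

1. Confirm all five substitutions by sequencing. Two contacts hold vinculin's head to its tail, and N773A/E775A weakens only one. The tail substitutions disrupt the other. D1 fails too, probably because it binds talin dimers without connecting them.
2. Keep talin-2's dimerisation domain, since removing it strongly suppresses condensation.
3. Premix the proteins and dilute into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Equalise salt carried over from stocks, because condensation is salt-sensitive.
4. Try 1 to 6 µM of each protein, and read against buffer after one hour at room temperature, so that ages match.
5. Include wild-type vinculin and the fivefold mutant with A50I, which blocks talin binding. Neither should give droplets.
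6. Inspect cloudy wells for fusing spheres under a microscope, because aggregates also scatter light.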